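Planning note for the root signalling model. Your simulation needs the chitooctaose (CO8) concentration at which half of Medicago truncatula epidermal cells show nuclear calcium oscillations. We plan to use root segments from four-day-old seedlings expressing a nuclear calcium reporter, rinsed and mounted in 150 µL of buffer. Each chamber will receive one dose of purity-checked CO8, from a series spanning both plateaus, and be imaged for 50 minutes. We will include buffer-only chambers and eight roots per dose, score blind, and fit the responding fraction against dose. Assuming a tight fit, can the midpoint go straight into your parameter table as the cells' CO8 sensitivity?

The fit will tell us which added dose makes half the cells respond. To call that CO8 sensitivity, I need the cells to be seeing intact CO8 at about that concentration. Buffer controls address spontaneous spiking and mounting effects, blind scoring limits bias, and one dose per chamber avoids desensitisation from earlier additions. Eight roots per dose seems reasonable with roots treated as the replicates.

The purity check, though, describes the compound before it meets the root. Roots carry and secrete chitinases, and CO8 is a good substrate for them. Rinsing removes accumulated exudate, but it will not remove all wall-associated enzyme or stop new secretion, and cut ends may release more. In 150 µL over 50 minutes, there is a real opportunity for cleavage. Low doses offer no protection, because below enzyme saturation the fraction lost per minute is roughly independent of dose.

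Simple loss would make the cells look less sensitive than they are. Here the products can include CO4 and CO5, which themselves trigger nuclear calcium oscillations in Medicago. The readout could therefore combine responses to CO8 and its fragments, and I cannot confidently give even the direction of the bias. Reproducible cleavage would still produce a tight curve.

I would not enter the midpoint directly as the cells' CO8 sensitivity. Cleavage is a credible risk, although its extent in your chambers is uncertain. Measure CO8 and shorter oligomers by mass spectrometry over the imaging period, at a dose near the midpoint, in chambers with and without roots. If CO8 stays essentially intact, the value is a reasonable working estimate, allowing that the bath may underreport cleavage at the wall. Otherwise, I would enter it only as an apparent midpoint for applied CO8 in this assay.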